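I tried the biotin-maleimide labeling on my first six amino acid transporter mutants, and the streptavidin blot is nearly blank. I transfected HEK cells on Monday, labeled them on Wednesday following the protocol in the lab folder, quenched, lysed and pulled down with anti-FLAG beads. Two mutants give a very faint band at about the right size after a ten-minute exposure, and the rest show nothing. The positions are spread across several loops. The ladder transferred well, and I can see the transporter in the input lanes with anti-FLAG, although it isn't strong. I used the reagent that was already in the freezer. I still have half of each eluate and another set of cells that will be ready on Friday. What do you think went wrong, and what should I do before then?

My best bet is that the freezer reagent has hydrolyzed. Maleimides go off in water or damp DMSO, and failure across several loops suggests a shared problem rather than six buried cysteines. Order fresh reagent today.

Before Friday, I'd do three checks:

1. Test the reagent. Incubate BSA, which has a free cysteine, at 1 mg/mL in PBS with 100 µM old reagent for 30 minutes, alongside fresh reagent if you can borrow some. Blot about 100 ng, including untreated BSA and any known biotinylated protein. If only the known protein and freshly labeled BSA light up, the old stock is dead. If everything is blank, replace the streptavidin conjugate or substrate. Block with BSA, since milk contains biotin, and keep azide away from HRP.
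2. Test the pulldown. Poor recovery is my second suspect, given your weak inputs. Blot some of each remaining eluate with anti-FLAG beside the input. If it isn't clearly enriched, use two to three times more cells and bind for at least two hours without DTT. Heat samples at 37°C for 20 to 30 minutes, because boiling aggregates many transporters.
3. Test the cell labeling. Probe your input lanes with streptavidin, where you should see many bands beyond the few endogenous biotinylated proteins. If these are missing but the reagent works, suspect leftover medium or thiols in the labeling buffer.

On Friday, dissolve fresh reagent in anhydrous DMSO and dilute it just before use. Wash the cells gently three times in PBS with calcium and magnesium, pH 7.2 to 7.4, then label with 0.2 to 0.5 mM for 20 to 30 minutes at room temperature. Include a known accessible cysteine mutant if available, plus the parent construct as your negative control. If the reagent hasn't arrived, split the cells and wait.

Should the positive control work while your mutants stay blank, check surface expression with sulfo-NHS-SS-biotin before calling those positions inaccessible. For any loops that face the cytoplasm, also try labeling after digitonin, raising the dose until the signal stops improving, since even a nominally permeant reagent may barely reach them in intact cells.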